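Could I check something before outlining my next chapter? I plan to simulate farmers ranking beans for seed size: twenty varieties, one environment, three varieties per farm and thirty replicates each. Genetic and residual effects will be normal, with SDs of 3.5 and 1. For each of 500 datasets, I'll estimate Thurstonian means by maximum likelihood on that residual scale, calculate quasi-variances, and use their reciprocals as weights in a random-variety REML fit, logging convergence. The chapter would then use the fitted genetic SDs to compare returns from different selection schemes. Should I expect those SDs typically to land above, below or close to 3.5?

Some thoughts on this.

Twenty varieties with thirty replicates give 200 farms, so each pair meets about three times. That sounds adequate, but rankings reveal distances only through occasional reversals, and a genetic SD of 3.5 against a residual SD of 1 makes reversals scarce.

Among twenty normal draws, the best variety typically leads the next three by about 1.6, 2.6 and 3.3 units. The residual SD of a difference is 1.4, giving upset probabilities near 0.13, 0.03 and 0.01. With three meetings each, I expect only about half a loss in total. The best variety will therefore be unbeaten in something like half the datasets, and the same reasoning applies to the worst never winning. Small groups can separate too. Most datasets should thus contain at least one gap with no finite maximum likelihood estimate, even if the optimizer reports convergence.

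That initially suggests inflated SDs, but the weighting changes things. As a separated mean moves outward, the probit likelihood flattens extremely quickly, and its quasi-variance grows much faster than its squared distance. REML, treating these as sampling variances, then practically ignores it. The varieties being ignored are precisely the genetic extremes.

Removing one variety from each end of twenty reduces the SD by nearly a fifth, and losing separated groups removes more. Against that, maximum likelihood stretches the remaining finite estimates, perhaps by a tenth with so few informative comparisons. I expect the loss of the tails usually to win, although datasets without separation may overshoot.

So I would expect the fitted SDs typically to fall below 3.5, perhaps around 3, with moderate confidence in the direction and less in the size. That would understate selection returns. Before outlining the chapter, I would run a small batch and compare fitted with realized genetic SDs, split by whether the rankings show separation, since the convergence log will not reliably flag it.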